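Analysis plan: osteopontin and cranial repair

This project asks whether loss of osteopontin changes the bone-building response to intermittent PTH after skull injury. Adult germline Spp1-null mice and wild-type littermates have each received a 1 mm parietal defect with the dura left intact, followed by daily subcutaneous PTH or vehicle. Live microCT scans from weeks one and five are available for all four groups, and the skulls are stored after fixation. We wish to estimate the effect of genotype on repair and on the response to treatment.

The primary outcome will be microCT bone volume, pooled over the defect and its margins.

We considered whether pooling could conceal an effect. This happens when a manipulation reaches only part of the repairing tissue. The dural surface supplies about 60% of new bone in this model, and SMA-CreERT2, for example, largely spares it. Such experiments need outer, edge and dural bone traced separately and tested where recombination occurs. Our mutants lack the gene in every cell, and PTH is given systemically. No site escapes the manipulation, so the standard analysis applies.

1. An analyst unaware of group will check scans for motion and surgical damage, recording exclusions before the codes are opened.
2. Each week-five scan will be registered to the same animal's week-one scan.
3. A cylinder of fixed size will cover the hole and 0.5 mm of surrounding bone, with enough height to include both surfaces. If repair extends farther, it will be widened for all animals.
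4. One calibrated threshold will be used throughout. Bone gain will equal week-five volume minus week-one volume, giving one value per mouse.
5. Bone gain will be modeled with genotype, treatment and their interaction. The interaction estimates the PTH-minus-vehicle difference in mutants minus that difference in wild types, and it is our test of altered drug response. The genotype contrast under vehicle will describe untreated repair.
6. Closure will be secondary, calculated as the decrease in open area divided by the week-one open area, and analyzed with the same model.
7. We will show individual animals and report estimates with 95% confidence intervals. An interval that includes both zero and a meaningful loss will be called inconclusive.

Stored skulls may provide illustrative sections. Conclusions will concern lifelong loss of osteopontin throughout the animal, without assigning the effect to a particular cell population.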